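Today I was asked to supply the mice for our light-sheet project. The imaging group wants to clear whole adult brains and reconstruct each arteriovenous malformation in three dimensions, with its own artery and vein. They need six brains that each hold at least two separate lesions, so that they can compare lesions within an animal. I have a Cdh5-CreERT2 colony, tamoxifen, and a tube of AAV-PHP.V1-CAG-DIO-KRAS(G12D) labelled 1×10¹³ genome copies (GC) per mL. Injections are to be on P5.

My first instinct is to take a normal delivery dose and drop it to 1×10⁹ GC. But delivery doses are built to reach cells everywhere, and I only need a few initiating events. That amount would give me sixty or so lesions per brain and cost me mice before adulthood. I should start from the count.

1. The mean count is roughly dose/(1.6×10⁷ GC). For about two lesions I need 3×10⁷ GC per pup, some thirty times less than my instinct suggested.

2. That rule has slim support, and our titre may not match another facility's. I will pilot this lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC and record counts, spacing and survival to imaging age. A different injection age, capsid, promoter or background would mean calibrating again.

3. A 10 µL injection calls for 3×10⁹ GC/mL. Using PBS with 0.001% Pluronic F-68, I will dilute the stock 1:100, then 1:10, and then mix three parts with seven parts diluent.

4. At P5 I will inject retro-orbitally under anaesthesia and give 100 µg tamoxifen in corn oil subcutaneously in the same session. Cre-positive controls will get empty vector and tamoxifen.

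5. If counts are Poisson with a mean of 1.9, about 57% of brains will have two or more lesions. Assuming 80% survival, I need 6/(0.80 × 0.57), which rounds up to 14 Cre-positive pups. I will plan on 17 and revise that after the pilot.

6. We must image every brain in full, as lesions can turn up anywhere and may span only 300–500 µm. I will reserve a few extra brains for latex infusion and clearing to confirm arteries and veins.

7. If I see dozens of lesions or deaths near weaning, I will lower the dose at least tenfold. I will also inspect the spinal cord and spleen for bleeding.

I should remind the imaging group that viral KRAS overexpression may not capture everything about human lesions.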